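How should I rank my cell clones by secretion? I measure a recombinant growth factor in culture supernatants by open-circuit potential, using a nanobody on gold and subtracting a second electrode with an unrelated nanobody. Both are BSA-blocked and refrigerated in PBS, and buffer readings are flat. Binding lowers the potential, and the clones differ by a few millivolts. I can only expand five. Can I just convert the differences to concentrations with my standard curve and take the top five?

First condition all your electrodes overnight at 4 °C in 1× PBS containing 10 nM lysozyme (about 0.14 µg/mL), then remeasure the standards and supernatants. Your ranking assumes an inert control, which flat buffer readings cannot demonstrate. Passing contact with proteins can push a BSA-blocked control upward. Since your binding signal goes downward, subtraction counts that rise as extra growth factor, possibly enough to reorder the clones.

After conditioning, wash with PBS and equilibrate for 15 minutes in blank sample buffer at room temperature. Wash and record baselines in 0.001× PBS. Apply each sample for 15 minutes at physiological ionic strength, then wash and read as before.

Support for this treatment comes from a single surface chemistry, and complex samples can still move a treated control. Try spare controls with and without conditioning against your full standard range and spent medium lacking the growth factor. Conditioned ones should vary no more than blanks. Also confirm that sensing electrodes still detect the target and ignore unrelated proteins. Once the individual traces pass, convert to concentrations and choose your five.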